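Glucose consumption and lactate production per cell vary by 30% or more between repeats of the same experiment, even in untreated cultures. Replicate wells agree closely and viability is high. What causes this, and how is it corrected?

The likeliest cause is that the cultures are in a different growth state each time. Close replicates point to something shared by a whole run, and I would consider these in order.

1. Density and culture history alter glycolysis. Seed from flasks at the same confluence and time since feeding, within a narrow passage range, and add fresh medium at time zero.
2. Normalisation can shift every well together. Count parallel wells at the start and end by one method, and divide the amount consumed or produced by the area under the growth curve, since final counts ignore differences in growth.
3. Medium varies as glutamine decays and serum lots change. Use one lot, add glutamine fresh, and fix the volume and CO2, which affect oxygen supply and pH.
4. Calibration drifts, and small glucose decreases from 25 mM magnify the error. Include a frozen reference sample and incubated cell-free blanks, and aim for 20 to 30% depletion, starting with less glucose if necessary.

To distinguish these quickly, reassay saved media from several runs on one plate. If the differences vanish, the assay is responsible. If both rates still move together, suspect counts or density, whereas a changing lactate-to-glucose ratio suggests altered metabolism and warrants a mycoplasma test.

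Some variation, often 10 to 15%, will remain, so include controls every time and analyse with experiment as a blocking factor.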